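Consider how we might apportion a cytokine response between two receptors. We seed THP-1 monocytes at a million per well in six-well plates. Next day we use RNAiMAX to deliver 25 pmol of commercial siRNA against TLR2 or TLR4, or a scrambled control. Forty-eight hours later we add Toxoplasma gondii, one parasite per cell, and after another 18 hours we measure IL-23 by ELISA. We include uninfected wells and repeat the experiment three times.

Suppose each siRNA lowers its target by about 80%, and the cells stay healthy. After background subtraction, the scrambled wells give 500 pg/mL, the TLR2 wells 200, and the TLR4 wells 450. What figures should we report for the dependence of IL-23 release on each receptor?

I'll start with the arithmetic against the scrambled wells, which have had the same lipid and RNA exposure. TLR2 knockdown removes 300 of 500 pg/mL, or 60%, and TLR4 knockdown removes 50 of 500, or 10%.

Could one siRNA be lowering the other receptor too? The receptors are related, but efficient silencing needs a close match over about 19 nucleotides, and their transcripts are divergent enough that commercial designs readily avoid this. The numbers also argue against it. If the TLR2 siRNA really acted through TLR4, directly lowering TLR4 by 80% should have caused at least a comparable fall, and it did not. A little cross-silencing in the other direction could account for the small TLR4 effect, but I have no particular reason to suspect it, and it would leave TLR2 dominant anyway.

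I also wonder about the 20% of each target that remains. Receptor signalling need not be proportional to abundance, so residual receptor could support some of the remaining IL-23. For this to reverse the ranking, TLR4 would need a large functional reserve that TLR2 lacks. That is conceivable, but nothing here points to it. It does mean I would not divide by 0.8 to extrapolate to a knockout, or assign the leftover 30% to a third receptor, since pathway contributions need not add up.

I would report that IL-23 release fell by 60% with TLR2 knockdown and by 10% with TLR4 knockdown, relative to the scrambled control, at about 80% knockdown of each. The response therefore depends substantially on TLR2 and shows little dependence on TLR4 under these conditions, with the 10% counting as a real effect only if it exceeds the variation among the three experiments.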